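Identical test conditions do not cancel what an organism experienced beforehand. Cereal leaves put through a fixed freezing routine give fluorescence readings that predict winter survival better if picked after weeks of frost than just after cold hardening. Natural freezing may be needed to condition their membranes.

Likewise, nematodes given a standard heat shock usually form large stress granules in the gonad core if raised at 20°C, but seldom if raised at 24°C, possibly through acclimation. Each assay depends on a choice made well before it starts.

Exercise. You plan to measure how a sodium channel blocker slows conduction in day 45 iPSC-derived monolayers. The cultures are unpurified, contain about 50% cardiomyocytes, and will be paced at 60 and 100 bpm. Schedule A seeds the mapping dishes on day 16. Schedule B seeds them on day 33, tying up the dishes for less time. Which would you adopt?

Solution. Day 45 mapping is the fixed test, and the seeding day is the earlier choice, like picking date or rearing temperature. Those examples cannot say which day is better. That comes from limited experience with these cultures, which reconnect poorly when dissociated beyond about day 20, for reasons still unclear. Under B, slow conduction and wave breaks from the preparation could be charged to the drug.

Adopt A. How old the cells are when dissociated matters even when recording age is fixed. Replate within days 12-18, on the same day for drug and vehicle groups, onto Matrigel in RPMI/B27 with 10 µM Y-27632. Never map within ten days of replating, and do all the remaining maturation in those dishes.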